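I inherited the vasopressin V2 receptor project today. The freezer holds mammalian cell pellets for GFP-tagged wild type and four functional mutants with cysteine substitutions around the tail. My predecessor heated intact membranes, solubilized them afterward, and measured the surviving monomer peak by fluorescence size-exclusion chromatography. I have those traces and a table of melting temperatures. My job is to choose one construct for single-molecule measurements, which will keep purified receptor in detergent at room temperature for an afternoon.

A thermal ranking belongs to the environment in which the protein was heated, and it can flip between membranes and detergent. These samples ran through the column in detergent, but they were heated in a bilayer. The top mutant could have lost a palmitate that matters only after purification, and the bottom one could be perfectly usable. I cannot drop any yet.

I will start by purifying small amounts of all five proteins into the imaging detergent, holding ligand and cholesteryl hemisuccinate constant. Only then will I heat them, beginning at 40–42 °C and tuning until wild type decays at a measurable pace. Timed aliquots will go onto ice. A monomer peak need not be active, so I will measure G protein activation, at roughly 20 ng per reaction. My score is A(t)/A(0), with background removed from both activities. I can cross-check with a ramp of 1 °C per minute. If the old table disagrees, the purified samples win.

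I also need to see where palmitate sits, since neither the sequence nor those traces can establish that. I will digest wild type and mutants with trypsin, chymotrypsin or both, then search tandem mass spectra for a 238.23 Da gain on cysteine. Reducing agents can break the thioester, so I will skip reduction and alkylation. Even so, I could miss a labile, partly occupied site.

Any acylated cysteine stays, and I will remove a different one. Should I be unable to compare purified variants, that rule outranks the membrane temperatures.

The N-terminal glycan stays too. Comparing PNGase F digestion with mock treatment, for both wild type and the acylation mutant, will tell me what it contributes.

Lastly, I will assay my choice after an afternoon at room temperature, beside unmodified bacterial receptor if any is available. The reasoning rests on one receptor in one detergent system, and anchoring of palmitate in the micelle is only a proposed explanation, so I want that direct check.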